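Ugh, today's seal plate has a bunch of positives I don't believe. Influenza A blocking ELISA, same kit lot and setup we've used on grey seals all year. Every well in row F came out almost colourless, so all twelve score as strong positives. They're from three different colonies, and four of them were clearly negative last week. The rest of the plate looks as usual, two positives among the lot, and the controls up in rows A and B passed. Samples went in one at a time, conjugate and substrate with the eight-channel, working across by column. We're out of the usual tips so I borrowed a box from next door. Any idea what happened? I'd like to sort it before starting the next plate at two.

My bet is that the row F channel of your eight-channel delivered little or no conjugate or substrate, probably because a borrowed tip didn't seal. Working across by column, that one channel serves all twelve wells, and in a blocking ELISA a missed reagent looks exactly like a strong positive. Treat those twelve results as invalid.

To check, fit the borrowed tips, draw up your usual volume of coloured water and hold the pipette upright for 20 to 30 seconds. Look for a low level or a drip at F, and repeat with a couple of fresh sets, since a poor seal can be intermittent. If reseating or another brand cures it, blame the tips. If F fails regardless, suspect a worn O-ring or a loose or blocked nozzle. Look at the old plate from the side too: low volume in row F points to missed substrate, while normal volume fits missed conjugate.

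If the pipette passes and you use a washer, check its row F pins on a spare plate, since leftover wash buffer can dilute the reagents. Clear any blockage or wash by hand.

For two o'clock, borrow next door's multichannel to go with their tips and give it the same water test. Failing that, use a repeater or a single-channel with tips that fit, adding substrate and stop in the same order and at the same pace. Glance across the liquid levels every time you aspirate, because controls in A and B can't reveal a failure in another channel.

Put the twelve row F sera on that plate from scratch, in a different row, rather than trying to redevelop the old wells. The rest of today's plate can stand, though I'd repeat the other two positives alongside, as an occasional loose tip could mimic those too. I'd expect your four previous negatives to come back negative.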